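One row per hour is the customary speed of nuclei moving along the gonad of the worm C. elegans. That average serves early in meiosis, but nuclei slow down later, so treatments timed by it for late stages end too soon. A rate can look universal while describing only the cases that dominated its measurement.

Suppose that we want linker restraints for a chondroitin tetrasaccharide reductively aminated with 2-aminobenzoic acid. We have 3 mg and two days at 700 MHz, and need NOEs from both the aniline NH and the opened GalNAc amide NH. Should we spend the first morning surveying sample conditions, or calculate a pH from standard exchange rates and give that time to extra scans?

The calculation applies typical rates to a particular case, so its answer will suit the typical case whether or not ours resembles it.

| Worm gonad | Sugar linker |
|---|---|
| Average speed | Generic NH exchange rates |
| Late-stage nuclei | These two NH protons |
| Mistimed treatment | Poorly chosen pH |
| Tracking local movement | Following each NH signal |

The analogy gives no direction for the error, but a related compound does. For hyaluronan tetrasaccharide with this label, generic rates suggest pH 7.5 to 8 and no amide above 9, yet the reported optimum is 9.4. Its aniline probably keeps exchanging by protonation in mild base, while its amide withstands base unexpectedly well. For chondroitin, we can only suspect that the calculation will aim low and sacrifice weak NOEs.

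Take the survey, which will settle this. In 95% H2O and 5% D2O, record 1D spectra from pH 6 to about 10 at the NOESY temperature, with smaller steps above 8.5. Follow each linker NH and choose the pH that best shows the weaker one. Assign proton and carbon shifts there and at pH 6. If they differ substantially, the structure may describe only the form at your chosen pH.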